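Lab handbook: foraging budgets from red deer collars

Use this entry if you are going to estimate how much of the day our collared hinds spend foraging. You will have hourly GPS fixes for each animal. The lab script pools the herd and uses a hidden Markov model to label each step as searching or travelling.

1. Fit focused search, broad search and transit alongside the script's model. In seals, one search state leaves some slow, winding movement in transit. That isn't established for deer, so check.
2. Compare search shares hind by hind, since any gain may be uneven.
3. Call all search putative foraging, because resting can resemble it.
4. Map relabelled steps to see what moved.
5. Keep two states if conclusions stand. If they change, report three separately where those steps are slow and winding, and otherwise report both budgets.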